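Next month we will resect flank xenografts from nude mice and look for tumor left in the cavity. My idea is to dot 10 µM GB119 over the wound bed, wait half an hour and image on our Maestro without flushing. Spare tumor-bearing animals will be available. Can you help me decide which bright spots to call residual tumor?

Base your calls on activated probe, since pooled intact probe could also contribute to a bright Cy5 spot. Activated GB119 on tumor has a shifted spectrum, though the evidence is slim, being one example with no figure attached.

Scan untreated tissue and the stage first. Get an intact reference from a tube and from skin the moment you dose it. Get an activated reference from known tumor after about 30 minutes, and strip autofluorescence from both. Unmix the cavity into these four components and read the activated map. Include normal tissue and a separate tumor site given probe plus 100-fold excess GB111-NH2.

Why does the spectrum shift? Nobody has established that. Cathepsins do bind and activate the probe, but solvent, concentration, nonspecific binding or tissue absorption could be responsible for the shift. If so, intact probe that soaks into the wound could pass for activated probe. The inhibitor tests only whether the signal needs the enzyme.

Analyze your controls with and without the intact component, reverting to one baseline-subtracted spectrum if it makes little difference. Provided inhibitor suppresses the tumor signal, flag spots clearly above normal tissue as suspected residual tumor.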